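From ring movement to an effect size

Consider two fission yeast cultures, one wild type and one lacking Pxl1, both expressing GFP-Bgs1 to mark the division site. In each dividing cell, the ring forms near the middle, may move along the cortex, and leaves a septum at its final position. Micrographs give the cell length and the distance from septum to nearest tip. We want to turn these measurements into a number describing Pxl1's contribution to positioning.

A septum at distance d from the nearer tip of a cell of length L has percent offset 100 × (L/2 − d)/L. Call offsets above 10% defects.

With untagged Bgs1, let the defect frequency be w in wild type and w + E in the mutant. We seek E. Let tagging change these frequencies by a and b, respectively. The tagged difference is then

D = (w + E + b) − (w + a) = E + (b − a).

Thus a shared tag cancels only when b = a. Wild-type septa are centered either way, so a is near zero. But GFP-Bgs1 partially suppresses pxl1Δ sliding, making b negative. A more stable or active Bgs1 might secure the ring sooner, though this is unproven. Hence D probably underestimates E.

Two strains cannot separate E from the bias. Add the otherwise identical untagged pair, score all four with Calcofluor White, and obtain E directly. Report D − E with a confidence interval across replicates. Because the evidence for suppression involves just one construct, b must be measured for yours.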